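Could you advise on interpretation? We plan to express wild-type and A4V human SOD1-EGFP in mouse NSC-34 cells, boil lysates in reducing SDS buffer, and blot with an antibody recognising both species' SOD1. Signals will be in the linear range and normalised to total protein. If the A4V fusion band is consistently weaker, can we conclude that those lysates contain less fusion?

Unequal loading is the obvious objection, and your normalisation covers it.

Your antibody does see two related proteins, so their positions must distinguish them. Things that settle together get counted together, as when dead and healthy stallion sperm collect on one dense layer during centrifugation. Indeed, on 7.5% native gels, mouse SOD1 runs close enough to SOD1-EGFP to inflate its apparent activity, and tdTomato is needed.

That coincidence depends on the charge and shape of folded proteins. After boiling in reducing SDS, yours will separate by mass, with the fusion near 45 kDa and mouse SOD1 below 20 kDa. So yes, a weaker band would mean less fusion. Go ahead with EGFP and ordinary densitometry.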